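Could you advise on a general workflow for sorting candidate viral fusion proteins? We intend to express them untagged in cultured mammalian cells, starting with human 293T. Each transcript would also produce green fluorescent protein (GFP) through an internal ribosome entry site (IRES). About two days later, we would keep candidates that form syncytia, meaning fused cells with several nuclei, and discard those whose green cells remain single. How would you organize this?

Your discard pile could contain working proteins. In 293T cells, two rotavirus species I NSP1-1 proteins fuse weakly at 18 hours when expressed alone, but give no detectable fusion from IRES-GFP at about 48 hours, despite green cells. Lower expression and loss of small syncytia over time are both only possible explanations. Whether your candidates share the problem is something you must check, because green alone shows just uptake and transcription.

Accept clear positives from your screen, and handle every negative as follows.

First, make a plasmid with the gene alone in the same backbone. Hold off on tags, even for checking expression. With C-terminal FLAG, those two NSP1-1 proteins become undetectable or mislocalized.

Next, plate about 2 × 10^5 293T cells per well in 24-well plates, and deliver 0.1 µg of either construct with LyoVec. Give empty vector, a known fusion protein and a GFP plasmid their own wells.

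Then score separate wells at 18 and 48 hours, staining nuclei and F-actin to reveal syncytia. Run both constructs at both times, since an early gene-only well against a late reporter well cannot separate format from timing. Don't assume the gene alone always wins, either. In hamster BHK cells, one species G NSP1-1 fuses clearly alone at 18 hours and not from its IRES construct at about 48, while another faintly shows the reverse.

Finally, decide from the pattern. If the known fusion protein fails, call nothing negative, and fix the assay or switch lines. If it works but neither construct fuses, try another line, such as monkey Cos7, and check protein expression. If both constructs fuse at both times, retain the reporter. If time determines the result, adopt the time that shows fusion. If just one construct fuses at matched times, keep the candidate as active and continue with that construct.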